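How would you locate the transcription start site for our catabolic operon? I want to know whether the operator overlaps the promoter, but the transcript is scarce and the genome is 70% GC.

I would use 5' RACE with nested PCR, which copes well with scarce transcripts. Harvest cells growing exponentially on the inducing substrate, or use a repressor deletion if you have one. Stabilise the RNA immediately, treat it with DNase and check induction by RT-qPCR.

Reverse transcribe 1 to 5 µg with a gene-specific primer about 300 bases into the first gene, using a thermostable enzyme such as SuperScript IV at 55 °C to limit stalling. Tail the cDNA with dA, because the primer used with dC tails misprimes on GC-rich DNA. Run two nested rounds with a GC-tolerant polymerase and 5% DMSO or 1 M betaine, include a control without reverse transcriptase, and sequence about ten clones.

Tailing also picks up processed ends and premature stops. If the ends scatter, switch to adapter ligation RACE with and without RppH treatment, since true starts are enriched by it. Cappable-seq is the better choice if RACE fails or you want starts across the genome.

Look for a plausible -10 element just upstream and confirm it by mutation in a reporter fusion. Don't dismiss a start right at the initiation codon, as leaderless transcripts are common in actinomycetes and some other GC-rich bacteria. Then line up your operator, ideally from a footprint. A site between about -35 and +10 would fit with direct obstruction of RNA polymerase.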